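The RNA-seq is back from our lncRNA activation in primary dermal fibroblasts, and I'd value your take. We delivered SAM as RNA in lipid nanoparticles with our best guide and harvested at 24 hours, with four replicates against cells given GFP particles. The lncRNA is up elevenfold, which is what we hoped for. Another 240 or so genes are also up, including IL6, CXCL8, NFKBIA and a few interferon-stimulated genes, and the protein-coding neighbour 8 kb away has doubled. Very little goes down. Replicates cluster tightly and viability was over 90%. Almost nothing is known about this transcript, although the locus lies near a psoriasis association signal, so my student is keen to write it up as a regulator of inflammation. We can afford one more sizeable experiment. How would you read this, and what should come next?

I'd read the inflammation as a probable response to the reagents, so it's too early to claim a regulator. Excess MS2-p65-HSF1 can activate promoters without a targeting guide, which could explain NF-κB targets like IL6, CXCL8 and NFKBIA, and even the lncRNA's rise. RNA sensing also fits, especially for the interferon-stimulated genes. GFP particles don't control for the guide, long mRNAs or activator proteins. Tight replicates and good viability exclude neither cause, and proximity to a psoriasis signal is weak evidence.

The neighbour could reflect real cis regulation, but SAM may also act on it directly from 8 kb away.

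I'd spend the big experiment on RNA-seq comparing non-targeting SAM, your guide, a second effective guide, and your guide with either of two lncRNA gapmers or a control gapmer. Keep a GFP arm and use three donors if possible. First, run a cheap qPCR pilot for the lncRNA, neighbour, IL6 and IFIT1, and confirm knockdown. If non-targeting SAM raises these, test MS2-p65-HSF1 alone and titrate it separately against both targeting and non-targeting guides. Start near 0.8:0.00625:1 by mass (dCas9-VP64, MS2-p65-HSF1, guide), though fibroblasts may differ. If IFIT1 or inflammation stays up, lower the total dose and clean up the RNA before sequencing.

Genes induced by both targeting guides and reversed by knockdown are credible targets. If they persist despite knockdown, suspect local SAM activity or transcription itself, while changes with only one guide suggest off-targets. Place the gapmers near the 3′ end to limit premature termination. If only the neighbour holds up, build the paper around that.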